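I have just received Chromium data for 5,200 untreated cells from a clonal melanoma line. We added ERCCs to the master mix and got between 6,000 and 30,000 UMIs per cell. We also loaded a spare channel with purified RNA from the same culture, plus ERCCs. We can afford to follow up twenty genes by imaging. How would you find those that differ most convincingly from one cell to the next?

Build your shortlist against Poisson counting noise, using human genes only. The ERCCs look like ideal calibrators, but their variance can greatly exceed that of endogenous RNA, so a curve fitted to them could cost you good candidates. Even a clone varies biologically, which makes a fit to your cells too high as well.

Begin with the spare channel. Strip out the spike-ins and let N_i be the remaining total in each of n droplets. From each gene's counts k_i, work out M = Σk_i/ΣN_i, followed by V = ΣN_i(k_i/N_i − M)²/(n − 1). Nearly all genes should fall along V = M. Do look, because this has not held equally well in every lab.

If they do, repeat the calculation for the cells. Compare each V/M with ratios from many Poisson(N_i × M) draws, and retain genes that survive false discovery correction.

Finally, choose twenty with large ratios, making sure abundant ones also beat roughly 1 + 0.01 times their mean count. Imaging will help separate true differences from variable lysis, which purified RNA cannot reveal.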